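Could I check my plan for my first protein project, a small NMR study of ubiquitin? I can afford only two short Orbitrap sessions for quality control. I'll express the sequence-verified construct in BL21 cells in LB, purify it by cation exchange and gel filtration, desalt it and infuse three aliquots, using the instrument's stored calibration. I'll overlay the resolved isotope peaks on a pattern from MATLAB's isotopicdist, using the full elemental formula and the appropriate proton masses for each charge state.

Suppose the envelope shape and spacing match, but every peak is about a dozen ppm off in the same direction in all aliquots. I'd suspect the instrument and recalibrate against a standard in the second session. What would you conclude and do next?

A calibration offset is the likeliest explanation, although a dozen ppm is fairly large for a well-maintained Orbitrap. On ubiquitin it amounts to about 0.1 Da, which fits no ordinary modification. Oxidation, adducts or a missing residue would move the envelope much further. Deamidation would shift it by nearly one isotope step and leave a mismatch of only about 2 ppm. Confusing protons with hydrogen atoms would contribute less than 1 ppm, and you have handled that anyway.

However, all three aliquots are compared with the same calculated pattern, so their agreement cannot tell you whether the measurement or the prediction is displaced. Matching shape and spacing say little about absolute position. The isotopicdist pattern is computed numerically, and an offset in its mass axis, or in how you convert and plot it, would look just like instrument drift. I don't know that such an error is present, but the scale is plausible. For example, ubiquitin's average mass and its tallest isotope peak differ by roughly 0.1 to 0.2 Da, so anchoring a pattern on the wrong one would give an error of about this size. You could then spend your last session recalibrating and see the same mismatch.

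Before booking it, check the prediction independently of MATLAB, by summing exact atomic masses or using a second isotope calculator. For untagged human ubiquitin, C378H629N105O118S, the neutral monoisotopic mass is about 8559.617 Da. At charge 10+, that peak falls at m/z 856.969, and the much stronger peak five isotope steps higher falls near 857.470. If your measured peaks match these values and the overlay doesn't, fix the calculation and save the session. If the calculations agree and the data remain off, recalibrate against the standard and rerun as you planned, expecting agreement within a few ppm.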